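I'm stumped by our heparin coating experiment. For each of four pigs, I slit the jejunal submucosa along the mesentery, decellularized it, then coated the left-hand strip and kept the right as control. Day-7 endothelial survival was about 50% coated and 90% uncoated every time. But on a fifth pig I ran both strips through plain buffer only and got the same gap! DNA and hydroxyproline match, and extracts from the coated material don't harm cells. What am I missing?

The heparin may well be innocent, but this design can't tell you. Coating was always paired with the left strip, and your fifth pig shows that being the left strip is enough.

My first bet is that your strips are different tissue. Jejunal submucosa has a smooth and a wrinkled region lying side by side, and a lengthwise cut can separate them. Endothelium can survive much worse on the wrinkled one, for unclear reasons, even when DNA and hydroxyproline match. Check leftovers or photographs to see whether the left strip is wrinkled and thicker, going by appearance rather than position relative to the mesentery.

Next, you may be seeding opposite faces, since the two layers of a flattened tube lie one lumen up and one lumen down. The luminal face is denser, and cells can behave differently on it. Compare the faces under a dissecting microscope, and tag the luminal side with a suture knot before dividing future sheets.

Then consider position or order. If left always goes in an outer well, or waits uncovered while you handle right, evaporation or drying could explain it. Keep both submerged, randomize wells and seeding order, and fill the outer wells with PBS. Last, a consistently off-center slit could leave the mesenteric border, with its fat and vessel remnants, on the left strip. Trimming 5 to 10 mm from both cut edges should fix that.

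To separate these, take uncoated discs from both halves of two or three pigs, recording region and distance from the slit. Seed each face in triplicate in randomized wells, and run live/dead staining on days 1 and 7 to distinguish poor attachment from later death. If survival follows region or face, standardize on the better one. If only discs near the left edge fail, trim wider. If the gap vanishes, it was position or order. If the left half fails regardless of texture, check for differences during decellularization, and use the right half meanwhile.

Then repeat the heparin comparison. Cut along the boundary between the regions and randomly assign neighboring discs from each to coating or buffer. Compare within each region, counting each pig as one replicate.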